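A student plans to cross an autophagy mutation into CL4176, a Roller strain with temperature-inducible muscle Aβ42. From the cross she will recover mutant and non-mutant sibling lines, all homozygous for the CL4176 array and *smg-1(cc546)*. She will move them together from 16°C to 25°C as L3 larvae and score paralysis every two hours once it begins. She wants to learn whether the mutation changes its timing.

**When can a Roller strain give a false impression of protection?**

It can when its control carries intestinal GFP instead, since Rollers paralyze later with the same Aβ construct, going by anecdotal evidence.

**Does her comparison have that weakness?**

It does not. Both sets of siblings inherit the same integrated array, so they share its marker and insertion site. Any delay associated with that array applies to both.

**How should she proceed?**

She should score the siblings blind, compare their curves as usual, and take a reproducible shift as evidence that the mutation affects paralysis.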